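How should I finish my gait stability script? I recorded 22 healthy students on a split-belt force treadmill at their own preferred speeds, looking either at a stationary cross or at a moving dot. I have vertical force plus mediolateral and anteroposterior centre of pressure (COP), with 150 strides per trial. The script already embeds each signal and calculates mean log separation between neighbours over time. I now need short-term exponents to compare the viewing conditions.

Most people would fit the first step or stride of all three curves, but that measures a different portion of each. Vertical force bends at around 0.5–0.75 stride, mediolateral COP at 1.5–2 strides, and anteroposterior COP later still. Scaling the window to the period won't help, because that last signal repeats every step.

Let the height set the endpoints instead. Extend each curve y(t) until it levels off and find R = max(y) − y(0). Fit a straight line from the first crossing of y(0) + 0.1R to the first crossing of y(0) + 0.9R. With t in strides, its slope is your exponent.

Those bend times were judged by eye on one treadmill, so draw your fits over your curves. Don't use the rule where a long, shallow climb provides most of the height. It isn't proven more reliable than fixed windows, so see whether your viewing effect survives slightly different thresholds and curve lengths. Finally, test speed as a covariate, and keep conventional fits for comparisons with other papers.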